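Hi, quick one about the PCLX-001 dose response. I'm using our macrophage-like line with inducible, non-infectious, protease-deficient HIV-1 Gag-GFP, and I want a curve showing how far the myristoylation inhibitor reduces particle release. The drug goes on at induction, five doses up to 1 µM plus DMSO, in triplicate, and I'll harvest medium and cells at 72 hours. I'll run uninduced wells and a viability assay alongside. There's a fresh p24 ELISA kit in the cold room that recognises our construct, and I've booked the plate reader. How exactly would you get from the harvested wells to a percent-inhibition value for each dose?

The quantity I want is Gag released in particles, whereas the ELISA reports any recognisable Gag in the sample. Recognition of the uncleaved construct is already settled, and uninduced wells cover background. What remains assumed is that Gag in the medium got there by budding.

That assumption could weaken as the dose rises. Without myristate, Gag binds membranes poorly and stays in the cytosol, and 72 hours of myristoylation inhibition may also injure these cells. If the cellular pool is large, leakage from a few percent of cells could rival the remaining particle signal while viability still looks acceptable. Raw medium would then understate inhibition. I cannot say how large that effect will be, but I think it likely enough to justify separating particles first.

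The drug could also change cell number or Gag abundance, which measuring the matching lysate largely handles. Adding it at induction means there should be little previously myristoylated Gag to worry about.

So I would collect each well's medium, clear cells and debris at low speed, pass it through a 0.45 micron filter, and pellet equal volumes through 20 percent sucrose at about 100,000 g for 90 minutes. I would lyse the pellets and washed cells, including recovered floaters, in the same kit-compatible detergent buffer, then assay dilutions within the standard curve. After subtracting the matching uninduced values, I would correct for dilution and volume to obtain total particle Gag and cellular Gag per well.

Release efficiency is particle Gag divided by the sum of particle and cellular Gag. Percent inhibition is 100 times one minus the ratio of that well's efficiency to the mean DMSO efficiency, with the subtraction done before multiplying. I would plot the triplicate mean and spread against log dose, leaving doses with clear viability loss out of the fit. The essential step is running the ELISA on pelleted particles rather than straight medium.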